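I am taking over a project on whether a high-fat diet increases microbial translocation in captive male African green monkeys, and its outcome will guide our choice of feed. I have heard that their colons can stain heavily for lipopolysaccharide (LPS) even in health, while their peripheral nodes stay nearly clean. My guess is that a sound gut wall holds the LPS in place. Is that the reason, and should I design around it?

Retention is the likely reason, but I cannot treat it as settled. The LPS sits mainly in the lamina propria, under mostly continuous epithelium. However, a steady leak cleared by the mesenteric nodes and liver could also leave axillary nodes clean.

I should plan around the pattern whichever is true. It does occur in captive adult males, whose LPS and myeloperoxidase staining can equal that of some rhesus with chronic SIV. That is established for only one population, so our animals on standard feed must supply our baseline.

For both diets, I will average each marker's lamina propria positive area over 9–12 random fields at 200× per monkey. I will trace the percentage of epithelial length without claudin-3 in 3–4 stitched composites at 100×, then stain colon and axillary node for LPS-core and E. coli. A leak common to both groups would escape the baseline comparison, so my question is whether the diet makes things worse.

I will base the feed recommendation on the combined differences from our controls, even if only some measures move.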